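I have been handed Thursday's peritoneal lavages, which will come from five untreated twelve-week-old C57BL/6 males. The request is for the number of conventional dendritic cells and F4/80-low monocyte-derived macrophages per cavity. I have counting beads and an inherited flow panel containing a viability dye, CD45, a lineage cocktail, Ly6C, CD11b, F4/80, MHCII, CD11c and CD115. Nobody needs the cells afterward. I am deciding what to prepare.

My inherited panel will handle the easy F4/80-low MHCII+ cells: CD115 without CD11c means macrophage, and CD11c without CD115 means dendritic cell. It cannot assign cells with both, since those include members of each apparent lineage. Trusting CD115 there would overstate my macrophages and shortchange my dendritic cells equally.

Could I borrow CD64 or CD206? The first is uninformative for this subset and the second is only a partial answer. I need RELMα inside the cells, and fortunately I can afford to fix them.

I will surface-stain on ice, fix, permeabilize and stain RELMα, carrying a fluorescence-minus-one tube through everything. Each mouse gets its own split, with RELMα+ double-positives added to macrophages and RELMα− ones added to dendritic cells, before I convert to absolute numbers.

I should remember that this rule has limited backing. I will use CD115+ CD11c− cells as my positive reference and flag Ly6C+ RELMα− double-positives as likely monocyte-derived. If the RELMα peaks blur together, I will give ranges, counting the whole subset toward either lineage.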